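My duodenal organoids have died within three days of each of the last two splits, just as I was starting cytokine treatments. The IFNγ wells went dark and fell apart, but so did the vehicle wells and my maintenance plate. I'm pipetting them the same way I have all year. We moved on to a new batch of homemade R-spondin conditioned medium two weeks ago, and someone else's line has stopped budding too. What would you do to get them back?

The new R-spondin batch is the likeliest culprit, so I'd replace it today. The timing fits, a second line is struggling, and the deaths in your maintenance plate mean IFNγ isn't the main problem.

Make fresh complete medium with the old batch, a working batch from another lab, or recombinant R-spondin 1 at 500 ng/mL. Feed whatever is alive and hold off splitting until it buds again. For badly depleted cultures, add 3 µM CHIR99021 or 50% Wnt3a conditioned medium for two to four days to support the remaining stem cells. At the next split, keep the fragments large, replate at 1:1 or 1:2, and include 10 µM Y-27632 for two days.

To confirm the cause, divide a healthy culture between the suspect batch and known good R-spondin, keeping everything else identical. Include the suspect batch at twice your usual percentage. You should know in three or four days.

- If only the good R-spondin works, discard the batch and remake it from early-passage producer cells. Leave out the selection antibiotic during conditioning, since carryover can kill organoids.
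- If doubling the amount rescues growth, the batch is weak. You could use it for maintenance after titration, though I'd replace it for experiments.
- If everything fails, suspect another shared reagent. Borrow a complete working medium and matrix, then swap your Noggin, EGF, supplements and matrix back individually. Test the organoids and producer cells for mycoplasma too.

If you have no bright, intact structures left, or see no recovery within a week, thaw an early vial, but only into medium you know works. Tell the others using this batch now so they can save their lines.

Wait for two normal passages in standard medium before restarting cytokines, and disregard the last two treatment runs. In future, test each batch alongside the old one for a couple of passages before switching, and reserve enough of one batch for a whole experimental series.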